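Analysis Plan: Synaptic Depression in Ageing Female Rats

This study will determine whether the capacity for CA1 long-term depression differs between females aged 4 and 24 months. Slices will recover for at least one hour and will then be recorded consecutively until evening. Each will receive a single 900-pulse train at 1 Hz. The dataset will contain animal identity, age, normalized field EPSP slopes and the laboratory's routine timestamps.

Consecutive recording means that slices will be stimulated at very different times after dissection. Depression takes hours to emerge fully, especially in aged tissue, so pooled or early time-matched comparisons could mistake delay for reduced capacity. The primary contrast will therefore use trains started at 5–7 hours, with slices nested within animals. Because that interval comes from males in one laboratory, pilot plots of depression against elapsed time must show both ages levelling off, or the interval will be moved. Results from 3–5 hours will be reported separately.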